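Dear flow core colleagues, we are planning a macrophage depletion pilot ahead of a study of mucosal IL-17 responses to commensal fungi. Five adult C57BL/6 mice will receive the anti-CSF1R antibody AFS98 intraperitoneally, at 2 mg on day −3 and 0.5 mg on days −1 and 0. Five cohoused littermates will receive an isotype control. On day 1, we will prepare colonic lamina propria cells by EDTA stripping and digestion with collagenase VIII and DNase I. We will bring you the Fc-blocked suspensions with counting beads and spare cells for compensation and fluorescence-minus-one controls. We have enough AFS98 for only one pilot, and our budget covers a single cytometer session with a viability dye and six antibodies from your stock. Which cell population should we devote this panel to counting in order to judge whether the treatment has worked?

Your mice will have had four days of CSF1R blockade at harvest, and that interval shapes which cells I would expect to be missing. AFS98 works mainly by withdrawing a survival and maturation signal. Three milligrams is a generous total, but once the receptors are occupied, extra antibody cannot remove cells that manage without them. Mature colonic macrophages depend strongly on this signal and should have declined by then. Newly arrived Ly6C-high monocytes depend on it much less and will probably keep entering from the blood.

That makes me wary of counting all CD11b-positive or F4/80-positive cells. Both gates include monocytes and eosinophils, which could hide a good depletion. Even CD64 alone would mix mature macrophages with their less sensitive precursors. Staining for CD115 could mislead in the opposite direction, because bound AFS98 can mask the receptor and digestion can reduce its surface staining, making surviving cells seem absent.

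I also considered narrowing the count to Tim-4-positive macrophages. They are a long-lived subset, however, and their loss would say little about the continually replaced macrophages near the epithelium, which are likely to matter for fungal sensing and IL-17 responses. CX3CR1 is relevant to those cells, but separating high from intermediate expression with an antibody after digestion can be difficult. CD64, Ly6C and MHC II should identify largely the same population while excluding most dendritic cells.

Your Fc block and fluorescence-minus-one controls should keep background manageable, and cohoused littermates make microbiota differences an unlikely explanation for a large effect. The beads let you avoid percentages, which shift whenever other populations change. They cannot correct for uneven tissue input, so take the same length of colon from each mouse and weigh it before digestion.

I would devote the panel to mature lamina propria macrophages, using CD45, CD11b, CD64, Ly6C, MHC II and Siglec-F. Gate live single cells positive for CD45 and CD11b, exclude Siglec-F-positive eosinophils, and count the CD64-positive, MHC II-positive, Ly6C-negative cells per gram of colon. I am fairly confident that this is your most informative readout, and that five mice per group will reveal a depletion large enough to be useful.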